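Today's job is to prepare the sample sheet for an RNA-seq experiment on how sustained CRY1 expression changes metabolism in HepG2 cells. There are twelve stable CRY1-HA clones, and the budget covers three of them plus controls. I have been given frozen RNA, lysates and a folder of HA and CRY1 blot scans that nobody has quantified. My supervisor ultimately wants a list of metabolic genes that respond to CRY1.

The gene list will only mean something if the sequenced clones have extra CRY1 activity. It is tempting to sort the scans by total CRY1 and ignore anything under parental, but this protein undermines its own accumulation. It blocks CLOCK-BMAL1, so the cell makes less native CRY1 and less of the PER that keeps CRY1 stable. A clone could have tenfold more message, well-repressed targets and a weaker lane than the parent. I must not filter on total protein at all, or mislabel such a clone as a knockdown.

Here is my order of work.

1. I'll list every clone showing full-length HA signal, including barely visible ones.
2. I'll quantify the upper tagged band, the lower native band and their sum on the CRY1 scans. If loading is uneven, the bands merge or weak lanes are underexposed, I'll rerun them. A fading native band counts in a clone's favor.
3. I'll run DBP qPCR on the whole list against parental and, if available, empty-vector cells. Fold change is 2^(−ΔΔCt), normalizing first to a reference gene and then to the control. GAPDH and PGK1 are out because CRY can repress glycolysis. I also need to confirm that all samples came from monolayers, since suspension can lower CRY1.
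4. I'll probe the lysates, expecting PER1 and PER2 to go down and BMAL1 to go up.
5. For weak lanes, I'll check total CRY1 transcript in case of silencing and look up whether the antibody binds beside the tag.
6. I'll exclude clones whose DBP stays within control replicate noise, then choose three independent ones by consistent repression and fit to the loop pattern. Metabolic readouts stay out of this choice, since they are what we want to discover.

Reduced total protein is sparsely documented and might be a clonal quirk, so I'll see whether it recurs across ours without selecting for it. The sample sheet will call this group "increased CRY1 activity."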